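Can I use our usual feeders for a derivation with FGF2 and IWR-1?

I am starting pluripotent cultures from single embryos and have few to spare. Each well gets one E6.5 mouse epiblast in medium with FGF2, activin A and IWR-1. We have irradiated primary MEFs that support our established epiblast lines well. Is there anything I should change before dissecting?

Go ahead with your MEFs. Primary fibroblasts are a poor choice when deriving from chicken blastoderm in FGF2 with WNT inhibitors, where most cells differentiate and STO feeders work far better. Your embryos are mouse, and MEFs are a standard support for mouse epiblast stem cells. Replacing a proven batch would only add an unknown.

Plate the feeders on gelatin the day before, keep your normal growth factor doses, and feed daily. Passage flat outgrowths as small clumps, then check OCT4 and SOX2 as usual.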